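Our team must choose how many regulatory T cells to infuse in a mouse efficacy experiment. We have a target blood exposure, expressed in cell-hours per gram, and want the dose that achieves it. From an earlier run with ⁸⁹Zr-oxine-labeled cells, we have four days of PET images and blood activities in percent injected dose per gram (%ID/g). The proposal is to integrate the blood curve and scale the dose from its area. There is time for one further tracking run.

A dose scaled from the existing curve could be several times too small, because that curve includes zirconium that has left the cells.

Let N be the cells injected and C(t) their blood concentration in %ID/g. Cells per gram equal N × C(t)/100. If kinetics are proportional to dose, a target exposure E requires

N = 100 × E / area(C).

However, dying cells release metal, which circulates before depositing in bone. Calling this contribution F(t), we actually measure M(t) = C(t) + F(t). Using M gives

calculated dose / required dose = area(C) / [area(C) + area(F)].

As cells leave the blood, F can dominate. Killed-cell or free-isotope controls show that F exists, but do not reproduce its timing in recipients of live cells. We therefore need to shrink F in the animal.

1. Repeat the run with deferoxamine, 50 mg/kg intramuscularly, so that released metal is excreted. With ⁶⁸Ga, the choice would be oral deferiprone at 26 mg/kg.
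2. Since F is continually replenished, begin 30 minutes before infusion and continue three times daily to the last scan. Obtain approval and alternate legs.
3. Verify that C is spared. Live cells should retain equal label in drug and buffer over 30 minutes and longer, while detergent-lysed cells release it.
4. Keep an unchelated group, whose excess estimates the removable part of F.
5. Gauge the remainder using free ⁸⁹Zr with and without drug.
6. Obtain C independently by donor-specific qPCR, as 100 × cells per gram ÷ N. Require area(M)/area(C) to approach one. Correlation cannot test this, because multiplying a curve by any positive constant leaves correlation unchanged.
7. Count marrow apart from bone before attributing lost cells to homing.

Once the areas agree, put the chelated area into the dose equation. Evidence for this regimen is sparse, so pilot it, particularly if iron depletion could affect your T cells. It also depends on working kidneys, and remaining label does not establish viability.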